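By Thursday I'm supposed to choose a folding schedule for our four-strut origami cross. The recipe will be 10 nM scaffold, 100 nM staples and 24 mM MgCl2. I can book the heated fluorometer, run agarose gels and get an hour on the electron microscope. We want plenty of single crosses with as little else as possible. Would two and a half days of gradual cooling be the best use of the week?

Probably not. For origami of this kind at this magnesium level, the extra days add lots of multimers and aggregates and hardly any monomer, compared with 1–4 hours in the folding window. That rests on only a few designs, but it's what I should expect of the cross.

So the fluorometer booking comes first. I'll denature 250 µL at 67 °C and watch scattered light, 350 nm in and out, while lowering the temperature a degree each half hour. The window is wherever intensity climbs strongly. Measuring beats borrowing a range, which could miss altogether.

Suppose it spans five steps. My schedule would be a quarter of an hour at 67 °C, five 30-minute holds, and a quick plunge to 4 °C, about three hours in all. A step that is still climbing can have up to an hour.

The trace can't vouch for purity, so I'll run a gel and spend my microscope hour on the leading band. If it contains good crosses and little trails behind it, I'll submit that schedule on Thursday.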